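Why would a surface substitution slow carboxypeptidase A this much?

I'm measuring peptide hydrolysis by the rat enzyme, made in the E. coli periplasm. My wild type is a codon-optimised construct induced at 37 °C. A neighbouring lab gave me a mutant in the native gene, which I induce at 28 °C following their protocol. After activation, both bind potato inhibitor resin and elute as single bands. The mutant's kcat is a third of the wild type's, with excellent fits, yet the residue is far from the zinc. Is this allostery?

You can't tell yet. With difficult folders, different codons and induction temperatures can produce a gap that large without any amino acid change. Sticking to an inhibitor doesn't prove full activity, and neither do clean bands or fits.

Put the substitution into your own plasmid, then prepare both proteins several times, identically and at one temperature. Normalise to titrated active sites if you can, and see whether the gap exceeds batch scatter. Evidence for this effect comes from just one protease, so check yours by also making wild type at both temperatures.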